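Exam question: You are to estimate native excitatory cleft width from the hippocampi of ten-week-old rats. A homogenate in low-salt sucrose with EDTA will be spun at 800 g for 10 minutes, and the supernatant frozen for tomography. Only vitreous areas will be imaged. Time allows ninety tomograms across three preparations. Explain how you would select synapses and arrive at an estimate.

Model answer: Distortion by ice crystals can be dismissed because imaging is confined to vitreous areas.

The weak assumption is that whatever stays stuck together during isolation also stays in position. Adhesion can outlast the native spacing, possibly because only some of the connecting molecules survive.

In this sample, some postsynaptic membranes will form sealed compartments, while others will be open patches. Provisional values are 32 nm for sealed clefts and 40 nm for open ones, against 31 nm in intact synapses. Using open patches alone could thus overestimate width by 30%, and an even mixture would give about 36 nm.

I would collect both kinds from every preparation. Since a preserved postsynaptic density does not certify the spacing, I would classify by membrane continuity through the volume, before measuring, and keep uncertain cases apart. I would report each class and the open-minus-sealed difference per preparation, with sealed terminals as the internal control. Their mean would be my estimate, once checked against intact synapses measured in the same way.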